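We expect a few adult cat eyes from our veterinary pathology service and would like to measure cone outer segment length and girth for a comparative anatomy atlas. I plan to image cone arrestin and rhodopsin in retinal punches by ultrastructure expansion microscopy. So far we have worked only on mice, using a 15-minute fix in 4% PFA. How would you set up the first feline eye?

Going straight ahead could put swelling artifacts in your atlas. Your schedule severely distorts expanded outer segments in adult dogs, where 3 hours in 4% PFA plus 24 in 2%, before peeling, preserves them better. Cats need checking. After briefly fixing one eyecup, peel neighboring punches. Process some immediately, and give the rest and the eyecup the long schedule, peeling that last. Expand all three groups alike and grade shapes blind. Keep your protocol if the first group is intact. If none is, review handling. Otherwise, adopt long fixation before peeling.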